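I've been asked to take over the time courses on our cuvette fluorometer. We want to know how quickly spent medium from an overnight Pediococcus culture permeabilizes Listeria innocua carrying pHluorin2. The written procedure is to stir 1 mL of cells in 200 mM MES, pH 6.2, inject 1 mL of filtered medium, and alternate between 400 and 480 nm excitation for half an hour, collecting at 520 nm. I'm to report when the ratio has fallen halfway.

Half of that cuvette will be fermented broth, probably near pH 4 and loaded with lactate. Even this much MES may not stop it from dimming pHluorin2 and flattening its two peaks. A falling trace might then have nothing to do with pores, and a steady one could hide them.

So I'll titrate the medium to pH 6.2 with NaOH before injecting it, and add 440 nm to every excitation cycle. At each time point I need F400 − 2×F440 + F480 to be positive. Cells permeabilized at pH 6.2 keep both peaks, so real damage should pass. If a trace fails, however ordinary its ratio looks, I'll measure the cuvette's pH and rerun it.

Only passing traces get a half-time, which I'll take where F400/F480 crosses midway between the sterile-medium control and cells given 10 µg/mL nisin.

I don't know whether our broth causes the flattening, since it has been documented only narrowly. Full excitation scans after raw and titrated injections will tell me, so I'll start there.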